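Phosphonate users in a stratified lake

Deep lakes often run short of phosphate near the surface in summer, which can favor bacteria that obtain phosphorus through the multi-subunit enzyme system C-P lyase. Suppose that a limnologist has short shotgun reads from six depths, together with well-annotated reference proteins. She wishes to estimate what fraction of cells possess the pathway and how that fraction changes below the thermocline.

Genes that are required together should be counted together. The customary marker, phnJ, can exceed an obligate partner by an order of magnitude and show the reverse depth profile, even when references are curated and cutoffs optimized. Short fragments of other proteins are the suspected cause, although this is unproven.

Select at least three required genes that co-occur in reference genomes, such as phnI, phnJ and phnM. For each, calculate

P = H ÷ (L × C × U),

where H is hits, L is gene length, C is mean copies per carrier, and U is mean hits per unit length across universal single-copy genes.

Then apply three tests. The values of P should match at each depth, allowing for counting noise. The reads should belong to the same lineages. Every gene should change in the same direction with depth.

If any test fails, recount using only lineages common to all subunits, and search the suspect reads against a broad protein database. Report unresolved estimates side by side, tentatively preferring the lower ones with credible taxonomy. Sparse references can also cause undercounting, and even consistent values measure only potential.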